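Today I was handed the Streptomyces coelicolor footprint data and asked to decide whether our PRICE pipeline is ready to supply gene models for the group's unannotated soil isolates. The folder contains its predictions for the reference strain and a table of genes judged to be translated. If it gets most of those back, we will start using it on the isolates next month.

My first instinct is to count matching stops, but that would pass a pipeline that produces only the tail ends of genes. PRICE often calls nested fragments in bacteria, and those would make poor gene models. I need one same-strand prediction covering 70% of each gene, and the gene covering 70% of it. I will run `bedtools intersect -u -s -f 0.7 -r -a reference.bed -b price.bed`, calculate the fraction matched, and repeat at 0.01 and 0.9. If many genes pass only at 0.01, I will inspect them for truncation before approving anything.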